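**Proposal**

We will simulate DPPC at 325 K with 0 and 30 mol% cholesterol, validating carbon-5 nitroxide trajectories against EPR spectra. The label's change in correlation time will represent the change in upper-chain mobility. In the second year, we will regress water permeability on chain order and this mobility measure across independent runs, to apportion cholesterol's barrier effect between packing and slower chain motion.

**Review**

The regression depends on a predictor measured on a different molecule from the one being explained. When a proxy has its own response to the treatment, an analysis can credit that response with effects that it never caused. Matching the spectra would validate the label's motion only.

As written, the project could attribute reduced permeability to slower chains whose relaxation has scarcely changed. In simulated fluid DPPC, cholesterol can greatly increase carbon-5 order at nearly constant effective time, although the nitroxide becomes about twice as slow. Calculating time from order is no solution, because a cone with fixed diffusion gives a speed-up that fails to appear. The explanation is open and the evidence across labs is mixed, so the first year should include a check.

Please follow the normalised cross product of the two C–H bonds at the host's sn-2 carbon 5. Fit its second-rank correlation function with two exponentials and a plateau, obtaining order and weighted mean time separately for each composition. Seek NMR relaxation data to validate the host's motion, and retain time as a predictor only if it actually changes.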